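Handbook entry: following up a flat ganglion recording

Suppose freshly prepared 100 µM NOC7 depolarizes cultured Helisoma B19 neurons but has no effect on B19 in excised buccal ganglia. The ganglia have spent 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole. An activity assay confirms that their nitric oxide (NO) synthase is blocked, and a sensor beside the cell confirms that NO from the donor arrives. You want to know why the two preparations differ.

Examine synaptic input and changes caused by culturing. In untreated buccal ganglia, the tissue's own synthase activity masks B19's response to this dose, and inhibiting the enzyme normally restores about 3 mV. Here the enzyme is already confirmed to be blocked and NO is reaching the cell. Another incubation would repeat a question you have answered.

1. Keep the dose, bath medium and recording method the same in both preparations, and maintain the enzyme block in the ganglia. This prevents a procedural difference from passing for a biological one.

2. Compare resting potential and input resistance. A cell with lower resistance gives a smaller voltage change for the same current, which matters when the response is only a few millivolts.

3. Record synaptic activity in B19 before and during donor application. A rise in inhibitory events would identify an input that could offset the depolarization. Repeat at several holding potentials, since an input is hard to see near its reversal potential.

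4. Interrupt any candidate input with a suitable receptor antagonist or by hyperpolarizing the presynaptic cell, then reapply the donor. A returning response would implicate that input. Test any antagonist on isolated B19 as well, to reveal direct effects on the neuron.

5. Avoid cadmium and low-calcium saline for this purpose, because they also reduce B19's own calcium entry. Even without synapses, 500 µM cadmium removes the sustained response and about two thirds of the initial one.

6. Compare freshly isolated cells with cells kept for the usual culture period. Sensitivity that develops with time in the dish would suggest a change caused by culturing. Sensitivity present from the start would direct attention to the ganglion environment or to isolation itself.

Begin with the synaptic recordings, and plate cells for the culture comparison on the same day.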